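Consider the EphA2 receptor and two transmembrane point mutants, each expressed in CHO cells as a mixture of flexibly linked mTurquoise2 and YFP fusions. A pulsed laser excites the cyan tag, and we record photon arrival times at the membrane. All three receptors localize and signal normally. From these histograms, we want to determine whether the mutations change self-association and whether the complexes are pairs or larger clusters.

An excited donor on variant v decays at rate 1/τD(v). A nearby acceptor adds a transfer rate k, so 1/τDA(v) = 1/τD(v) + k. The share of excitations transferred is therefore

E(v) = k/[1/τD(v) + k] = 1 − τDA(v)/τD(v).

For mixed populations, use amplitude-weighted lifetimes.

Substituting the wild-type baseline gives

E(apparent) = 1 − [1 − E(v)] × τD(v)/τD(WT).

Thus a baseline about a tenth longer conceals a true efficiency of about 10%, while a shorter one inflates it. Distant mutations can bring shifts this large without disturbing function. Their cause and prevalence are unknown, so τD(v) must be measured.

It follows that three receptors require six transfections per session, each with and without acceptor, plus a non-interacting membrane control. Inspect the donor-only values first, matching compartment and settings. If one departs from replicate scatter, check its construct and spectrum. Altered emission means reassessing crosstalk, detection corrections and the Förster radius.

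To reach assembly size, titrate donor to acceptor from 1:1 to 1:40 at low density, measuring actual expression. If a fraction xᵢ of donors transfers at rate kᵢ, its decay is the donor-only decay multiplied by exp(−kᵢt). Dividing the normalized decays gives

ε(t) = fDA(t)/fD(t) = (1 − Σxᵢ) + Σxᵢ exp(−kᵢt).

The intrinsic decay cancels only if fD is correct for that variant. Fit pooled membrane photons, since per-cell averages discard this shape. Account for the instrument response and add terms only when residuals demand them. The plateau represents donors without detectable transfer, and the remainder have mean efficiency

E(active) = Σxᵢ[kᵢτD/(1 + kᵢτD)]/Σxᵢ.

Plot this against acceptor fraction. A dimer offers one partner, so Σxᵢ grows while E(active) stays roughly level. Larger assemblies offer several, so a rise suggests oligomers once crowding is excluded. Exact stoichiometry remains model-dependent, and association should be corroborated independently, for instance by co-immunoprecipitation.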